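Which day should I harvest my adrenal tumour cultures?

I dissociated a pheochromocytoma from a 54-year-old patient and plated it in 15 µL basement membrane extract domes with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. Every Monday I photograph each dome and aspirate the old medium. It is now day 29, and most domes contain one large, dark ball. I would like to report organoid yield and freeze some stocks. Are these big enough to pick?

Best answer: Look outside the domes first. In these cultures, cells can migrate out and form organoids from about day 14. Your ball is probably a contracted web of cells, whose role is unknown, so exclude it from the yield and store it separately. Scan each well from wall to wall, counting inside and outside organoids separately. Feed gently by hand, checking the spent medium for organoids. At harvest, keep the medium and rinse the surrounding floor before dissolving the dome. Evidence for this pattern is limited, so let your scans confirm it.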